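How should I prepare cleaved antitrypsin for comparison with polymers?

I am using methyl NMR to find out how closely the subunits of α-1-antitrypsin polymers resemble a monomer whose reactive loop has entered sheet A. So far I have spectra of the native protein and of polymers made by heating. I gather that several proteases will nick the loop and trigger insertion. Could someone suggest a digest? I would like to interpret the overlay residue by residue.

Use chymotrypsin, because it cleaves the P1–P1′ bond and lets a full-length strand enter the sheet. Antitrypsin traps this enzyme, so much of your protein will become covalent complex. Run a pilot and scale up enough to cover that loss.

Glu-C gives a far better yield, but it cleaves at P5–P4. With the strand four residues shorter, two clusters of methyls around the base of sheet A move by up to about 0.3 ppm. In an overlay, they look like features of the polymer. Neither thermal stability nor a similar crystal structure excludes this effect.

Combine bovine chymotrypsin and antitrypsin at a molar ratio of about 1:1.5 and leave them overnight at 37 °C. Stop the reaction with a cocktail covering serine proteases. Separate by anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient, keeping fractions that show neither complex nor intact monomer on SDS-PAGE. Then record the reference in the polymer's buffer at the same temperature. Expect a very close match to heat-induced polymer.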